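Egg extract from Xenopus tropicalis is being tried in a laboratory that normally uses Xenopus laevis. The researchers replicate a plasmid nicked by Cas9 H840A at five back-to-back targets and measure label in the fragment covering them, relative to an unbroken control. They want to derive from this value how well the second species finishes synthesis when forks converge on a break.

Maximizing collapse with extra targets assumes that repair is unaffected, yet stacked Cas9 can suppress it. Each collapse breaks one of two daughters, so with collapsed fraction f and repaired fraction r, the ideal signal is S = 1 − f/2 + rf/2. Raising f gains nothing if r vanishes.

Use one target, estimate f = 2L/(L + C) from early linear and circular monomers, and test S against 1 − f/2 over about six replicates. Transfer between species is uncertain, so include enzyme-free nicks protected by Tet repressor as a positive control.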